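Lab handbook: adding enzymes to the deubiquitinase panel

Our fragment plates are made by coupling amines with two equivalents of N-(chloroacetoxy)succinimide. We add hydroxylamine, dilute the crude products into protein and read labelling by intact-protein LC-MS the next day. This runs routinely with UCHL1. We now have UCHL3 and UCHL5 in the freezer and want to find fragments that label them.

1. Incubate each enzyme under screening conditions with DMSO, hydroxylamine, and quenched and unquenched amine-free mixtures. Hydroxylamine can erase a protein's signal even when its relatives tolerate it.
2. Compare absolute intensities, because percentages conceal signal loss. Quench only where signal survives, as no safe dose is established.
3. Screen sensitive enzymes unquenched if that blank remains mostly unmodified. Otherwise, reduce the ester or purify.
4. Keep reagent-only wells, since leftover ester adds 76 Da per acylation.
5. Reject multiple labelling and retest hits purified, because crude mixtures can mislead.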